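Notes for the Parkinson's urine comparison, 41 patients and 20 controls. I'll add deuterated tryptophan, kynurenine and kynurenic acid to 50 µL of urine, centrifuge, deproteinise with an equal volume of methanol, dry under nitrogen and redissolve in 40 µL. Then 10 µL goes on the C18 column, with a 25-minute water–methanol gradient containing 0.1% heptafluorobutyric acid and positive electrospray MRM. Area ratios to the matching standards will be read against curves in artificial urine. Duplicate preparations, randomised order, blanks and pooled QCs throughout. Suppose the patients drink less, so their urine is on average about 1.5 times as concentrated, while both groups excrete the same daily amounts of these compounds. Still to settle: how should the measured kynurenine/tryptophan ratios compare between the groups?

Let's put the arithmetic up first. If daily excretion is unchanged and the patients' urine is 1.5 times as concentrated, both kynurenine and tryptophan rise 1.5-fold. That factor cancels in each person's ratio, so we need something that treats the two compounds unequally to get a group difference.

One candidate is ion suppression. Concentrated urine brings more salts and other material into the source, heptafluorobutyric acid adds its own suppression, and artificial urine won't reproduce all of this. However, each analyte has its own deuterated standard, added before preparation, which shares its losses and nearly the same elution time. Deuterium can shift retention slightly, but we would need a sharp suppression zone between analyte and standard, consistently worse in patients. With only a 1.5-fold matrix difference, we might expect a residual bias of roughly a few percent.

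The other candidate is saturation. Tryptophan is usually much more abundant than kynurenine, so if its signal flattened at the top of the range, we would underestimate it in patients and inflate their ratio. But a 1.5-fold shift is small beside the ordinary spread of urine concentrations, and curves covering that spread would reveal any flattening. We simply dilute and rerun samples above the range.

We should therefore measure essentially the same kynurenine/tryptophan ratio in both groups, with a patient-to-control ratio near 1.0, apart from sampling scatter. The individual concentrations will be about 1.5 times higher in patients, and the ratio needs no creatinine correction.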